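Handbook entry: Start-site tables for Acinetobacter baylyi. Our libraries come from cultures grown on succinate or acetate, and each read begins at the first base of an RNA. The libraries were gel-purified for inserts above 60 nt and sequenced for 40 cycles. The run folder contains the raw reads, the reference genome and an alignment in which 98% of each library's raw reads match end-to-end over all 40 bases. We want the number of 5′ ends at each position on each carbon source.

The usual approach is to align the raw reads end-to-end and count their first bases, and its flaw is that reads containing more than a few bases of 3′ adapter are rejected. That matters when inserts are shorter than the reads, which can be true of about half a library despite a gel cut. Such libraries need trimming or prefix matching, followed by separate counts for each insert length.

Here, 98% of raw reads already match over their whole length. They could not do so if many carried long adapter tails, so the usual approach is right.

1. Use the existing alignment. At most 2% of reads remain to be recovered, so a rescue stage is unnecessary.

2. Take the coordinate of each read's 5′ base. This is the leftmost aligned position on the plus strand and the rightmost on the minus strand. Using the leftmost for both would misplace minus-strand ends by 39 bases.

3. Sum the reads at each coordinate, keeping the strands apart. Ends on opposite strands belong to different transcripts.

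4. Give a read with n equally good placements a weight of 1/n at each. Every read then contributes one count in total, even in repeats such as the rRNA operons.

5. Make a second table from uniquely placed reads. It reveals which peaks depend on ambiguous assignments.

6. Inspect a few known start sites. Ends should pile up there, and a consistent offset suggests a coordinate error.

7. Divide the counts by each library's mapped total before viewing succinate and acetate side by side. Otherwise, deeper sequencing would look like greater promoter use.

8. File the full-length alignment rate with the tables. That figure is what justifies counting these reads directly, and it needs to be read afresh for each new library.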